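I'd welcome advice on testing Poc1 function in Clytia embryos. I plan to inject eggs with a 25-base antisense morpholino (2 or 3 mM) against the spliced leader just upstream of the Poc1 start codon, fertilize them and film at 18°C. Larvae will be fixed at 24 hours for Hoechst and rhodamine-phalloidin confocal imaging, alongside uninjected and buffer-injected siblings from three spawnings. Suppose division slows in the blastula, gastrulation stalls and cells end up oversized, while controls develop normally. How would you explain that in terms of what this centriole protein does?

Your phenotype would fit a centriole defect, since Poc1 helps build and stabilise centrioles, and faulty spindle poles could delay division, leaving fewer, larger cells that gastrulate poorly. But consider what else this morpholino binds. In Clytia, spliced leaders are added by trans-splicing to the 5′ ends of many different mRNAs. The leader on Poc1 is therefore shared, and an oligo against it will be a perfect match to probably hundreds of other transcripts or more, at a position well suited to blocking translation.

That is easily enough to change the interpretation. Broadly reduced protein synthesis would let early cleavages run on maternal protein, then slow division and stall gastrulation, just as you describe. A few Poc1-specific bases at one end would not reliably prevent this, nor would lowering the dose. Your uninjected and buffer-injected siblings would look normal regardless, as could a mismatch control.

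Chemical toxicity from a 2–3 mM stock is also possible, depending on injected volume, but it is the lesser concern. Hoechst and phalloidin are applied after fixation and cannot cause the delay you film.

I would not attribute this result to Poc1, because the likeliest cause is knockdown of many transcripts carrying that leader. Check the target against the Clytia transcriptome, then redesign it within Poc1-specific sequence spanning or just downstream of the start codon. Confirm with a second, non-overlapping morpholino or CRISPR, and rescue with morpholino-resistant Poc1 mRNA. If the phenotype persists, is rescued and comes with abnormal centrosomes or spindles on tubulin staining, the centriole explanation becomes convincing.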